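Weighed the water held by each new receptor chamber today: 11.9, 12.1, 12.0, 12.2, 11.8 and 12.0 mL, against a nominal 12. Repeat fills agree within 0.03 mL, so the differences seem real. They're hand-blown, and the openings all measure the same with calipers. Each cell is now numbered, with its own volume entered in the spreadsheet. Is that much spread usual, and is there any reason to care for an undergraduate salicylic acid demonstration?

Yes, that spread is normal for hand-blown cells, and it won't matter for your demonstration. Your mean is 12.0 mL, with a standard deviation of about 1.2% and no cell more than 1.7% from nominal. Replicate cells commonly differ by 5 to 10% with synthetic membranes, and more in student hands. By entering the individual volumes, you've already corrected for it anyway.

Three things will affect the class results more:

1. Bubbles under the membrane reduce the diffusion area. Use degassed, prewarmed buffer and have students tilt each cell to check after filling and sampling.
2. Sampling removes drug. Replacing a 0.5 mL sample takes out about 4% of what's in the receptor each time, so make sure the spreadsheet adds it back into the cumulative total.
3. Temperature and stirring change the rate. Use the same settings throughout and allow about 30 minutes to equilibrate before dosing.

If you weighed without the stir bars in place, subtract their displacement, and keep each bar with its numbered cell. Otherwise, the cells are ready to use.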